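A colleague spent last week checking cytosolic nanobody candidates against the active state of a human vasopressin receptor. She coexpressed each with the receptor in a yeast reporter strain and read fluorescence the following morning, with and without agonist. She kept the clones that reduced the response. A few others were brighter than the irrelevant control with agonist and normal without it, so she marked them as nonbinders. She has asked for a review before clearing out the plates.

Extra signal that appears only with agonist is a reason to keep those clones. Active-state binders can boost output twofold to more than tenfold in yeast, apparently because delivering more receptor to the surface outweighs blocking G protein. Other pairs inhibit, so both groups remain candidates. She should retransform the bright clones and retain those with roughly doubled or greater background-subtracted maximal output and unchanged baseline. Because the trafficking explanation is only correlative, she should measure surface receptor too, then verify binding preference by an agonist-affinity shift and specificity with an unrelated receptor.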